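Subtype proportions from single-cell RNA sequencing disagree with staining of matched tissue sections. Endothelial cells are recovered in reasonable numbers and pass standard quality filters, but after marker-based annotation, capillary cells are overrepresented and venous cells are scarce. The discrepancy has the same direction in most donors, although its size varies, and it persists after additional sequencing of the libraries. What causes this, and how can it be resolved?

The likeliest causes are venous cells mislabeled as capillary and dissociation bias, neither of which deeper sequencing fixes.

1. Check annotation first, because venules share capillary markers. Recluster endothelium alone and compare tissue-appropriate venous (ACKR1, SELP, NR2F2) and capillary (CA4, RGCC) markers. Relabel clusters with a coherent venous program. If labels came from the highest Scanpy or Seurat score, poorly matched control genes can favor one list throughout. Rescore endothelium from all donors together with expression-matched controls (Adjusted Neighborhood Scoring).
2. If no venous population appears, stain the undigested residue and strainer contents. Retained veins call for longer collagenase and dispase digestion, harvesting released cells in stages.
3. Confirm that the methods measure the same thing. Count ERG-positive nuclei per vessel type, rather than vessels or stained area, in equivalent regions.

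If the gap persists, use single-nucleus sequencing or multiplex RNA in situ hybridization with the annotation markers. Take proportions from sections and expression states from sequencing.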